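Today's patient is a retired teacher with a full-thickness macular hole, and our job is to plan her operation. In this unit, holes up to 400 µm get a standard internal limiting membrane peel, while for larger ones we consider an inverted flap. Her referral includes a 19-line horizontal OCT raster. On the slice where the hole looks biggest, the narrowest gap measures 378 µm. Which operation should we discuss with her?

Before choosing, ask what that number represents. The minimum linear diameter is the hole's waist in its widest meridian. Holes are often oval, and about three times in four the long axis lies away from horizontal. A horizontal slice then cuts a shorter path, however carefully you place the calipers.

So we rescan her with about 24 radial sections, centered by hand on the hole. In the 1:1 µm display, pick the section where the hole is widest. Measure its narrowest gap parallel to the pigment epithelium, avoiding any operculum. That value needs no adjustment.

Suppose you cannot rescan. Add 45 to 50 µm, which gives roughly 425 µm, and write, "The horizontal raster reads 378 µm, and the hole is probably over 400 µm." Individual eyes can easily differ from that estimate by 60 µm.

The flap therefore belongs in the discussion. But check whether our unit's rule specifies horizontal readings, because then the raw value governs. The offset rests on limited evidence, and radial sizing has not been shown to predict surgical outcomes better.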